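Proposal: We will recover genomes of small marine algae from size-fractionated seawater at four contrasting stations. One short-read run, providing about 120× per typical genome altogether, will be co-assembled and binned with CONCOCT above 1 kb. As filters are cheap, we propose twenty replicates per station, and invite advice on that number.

Review: Every added replicate takes reads from the others. As any tally approaches zero, random error looms larger, and statistical shortcuts suited to abundant counts begin to fail.

Eighty libraries leave 1.5× each. CONCOCT's Gaussian clusters of log coverage may then misgroup contigs, so that greater replication costs you the rarer algal genomes. I can only suspect this for algae, and results from other laboratories' metagenomes conflict.

Because diluting a fixed depth can weaken this kind of binner, set replication and software together. Simulate an algal community at 120× in 5, 10, 20, 40 and 80 samples, and compare binning accuracy. Provisionally, budget for three to five replicates per station, at 6–10× each, with individual coverage profiles. If your ecological analysis requires twenty, test a multinomial mixture on raw read counts in the same simulation.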